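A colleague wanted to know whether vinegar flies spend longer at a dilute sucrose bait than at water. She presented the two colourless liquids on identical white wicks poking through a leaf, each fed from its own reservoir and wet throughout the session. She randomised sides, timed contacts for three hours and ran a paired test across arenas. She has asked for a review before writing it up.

Comparing bait with water is the usual approach, and it can mislead when the bait forms a lasting blob while the water is a bare drop. Flies may favour even plain agar over such a drop, which is why those assays need an agar blank. Here, however, both liquids were offered on identical, continuously wet wicks. The flies met the same moist object on each side, with only the sucrose differing. Water is the right control, and her paired analysis stands. She should report the contact-time ratio with its confidence interval.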